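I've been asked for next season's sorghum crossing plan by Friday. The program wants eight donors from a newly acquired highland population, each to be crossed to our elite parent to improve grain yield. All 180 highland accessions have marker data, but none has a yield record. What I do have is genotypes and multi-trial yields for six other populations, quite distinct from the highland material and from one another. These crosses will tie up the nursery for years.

Differences between populations carry information about alleles that also segregate within them. My crossing plan depends on the order of the highland accessions, so I want that information available to the model.

A fixed population term would remove it, and would usually cost some accuracy even within the highland group. Fixed principal components pose another risk. Their slopes are unshrunk, so an axis poorly covered by training could dominate the predictions and hand me the wrong donors.

First, I'll adjust yields for trial and block effects. I won't center each population, since that would erase the contrasts I need.

Next, I'll build G over all seven populations and fit intercept-only GBLUP. With h for highland and t for training, the predictions are û_h = G_ht(G_tt + λI)⁻¹(y − μ̂), where λ is residual variance divided by genetic variance.

Then comes the test that matters most, because this default hasn't won everywhere. I'll exclude each measured population completely, predict it, and calculate the correlation with yield among its members. I'll do likewise for the population-term and PC versions, noting average performance and the largest drop. A rival must win consistently. Random cross-validation could make all three look interchangeable, so it gets no vote.

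Could allele effects differ among populations? If that seems likely, I can multiply the marker cross-product XX′ elementwise by a Matérn correlation of leading-PC distances, fitting scale and shape by restricted maximum likelihood from multiple starts. I'd demand a strong improvement in fit, such as lower BIC, plus support from the excluded populations. Even that is only a post hoc rule.

Before committing, I'll strip the leading PCs' contribution from G and see what still connects the highland accessions to training.

Finally, I'll assign the top eight to crosses. If those connections are sparse, I'll mark the plan provisional and request a yield trial of a longer shortlist.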